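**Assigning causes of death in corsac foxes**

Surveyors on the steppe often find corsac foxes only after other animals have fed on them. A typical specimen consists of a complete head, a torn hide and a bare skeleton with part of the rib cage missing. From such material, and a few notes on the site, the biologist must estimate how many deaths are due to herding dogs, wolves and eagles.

Begin by opening the jaws. A fox seized by an eagle may bite off feathers, which can outlast the wounds that an ordinary necropsy depends on. Photograph and collect them for identification. Eagle feathers in the mouth indicate a probable eagle kill if nothing points elsewhere, but their absence is uninformative.

Next, skin the upper neck and shoulders, even when the skull is unmarked. Talon punctures with hemorrhage identify an eagle kill. Severed ribs reveal only feeding, which may be an eagle's. These criteria derive from limited Arctic fox material, so verify them against tracks or camera images.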